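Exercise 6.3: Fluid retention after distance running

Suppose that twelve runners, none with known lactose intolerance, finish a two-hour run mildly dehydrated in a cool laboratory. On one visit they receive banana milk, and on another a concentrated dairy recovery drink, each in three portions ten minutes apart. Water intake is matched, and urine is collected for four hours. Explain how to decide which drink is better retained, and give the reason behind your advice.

The telling detail is milk after prolonged running. It is partly malabsorbed even in such runners, sometimes causing diarrhoea, and (intake − urine)/intake counts stool water as retained.

Record every bowel movement's consistency and approximate mass during collection, entering zero for none. Unabsorbed carbohydrate is known to hold water in the bowel. Evidence that concentrated drinks increase stool is thin, however, and their greater malabsorption might reflect concentration, lactose dose or another ingredient.

Accept the lower-urine drink if its extra stool is small beside its urine saving. If the two are comparable, report the ranking as unresolved unless you can measure and subtract stool water.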